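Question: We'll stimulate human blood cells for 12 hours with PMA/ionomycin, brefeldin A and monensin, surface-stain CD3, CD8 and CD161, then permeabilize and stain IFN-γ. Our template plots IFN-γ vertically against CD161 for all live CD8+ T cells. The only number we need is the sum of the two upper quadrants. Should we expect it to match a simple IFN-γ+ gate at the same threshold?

Best answer: People often worry about cytokine escaping over so long an incubation, but your transport inhibitors address that.

More interesting is that one axis shows a marker read after a treatment that suppresses it. Counts go wrong when cells must keep such a marker to be included. PMA/ionomycin lowers surface CD161, apparently through internalization, so the upper right quadrant alone would undercount CD161+ producers.

However, you are adding both upper quadrants. A producer that loses CD161 slides from right to left and still contributes exactly once to your sum. However many cells move, the total is unchanged.

Expect the two numbers to match. Keep your staining order, add the quadrants, and report the percentage of CD8+ T cells making IFN-γ.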